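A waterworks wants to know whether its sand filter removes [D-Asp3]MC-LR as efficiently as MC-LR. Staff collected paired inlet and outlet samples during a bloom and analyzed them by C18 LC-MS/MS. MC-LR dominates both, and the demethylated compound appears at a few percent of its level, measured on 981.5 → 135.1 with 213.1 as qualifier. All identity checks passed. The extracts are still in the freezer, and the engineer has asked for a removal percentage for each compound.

**1. Can removal be calculated from the existing results?**

It cannot yet be calculated reliably for [D-Asp3]MC-LR. MC-LR can be accompanied by dmAdda isomers, which lack an Adda backbone methyl, coelute with the analyte and give both monitored fragments. They can inflate either concentration without failing any check. Unless they inflate both by the same factor, the removal figure is biased too.

**2. How should the extracts be measured again?**

Quantify on 981.5 → 539.3 and qualify on 375.2 against an authentic standard, establishing quantitation limits for these weaker ions. Confirm separation from [Dha7]MC-LR, which also gives 539.3 and elutes with MC-LR. Monitor 553.3, 361.2 and 585.3, since coincident peaks under the analyte indicate dmAdda isomers.

**3. Which numbers should the engineer receive?**

Report removal as 100 × (1 − outlet/inlet), using the 539.3 concentrations once they agree with those from 375.2. If the outlet falls below the quantitation limit, report a minimum removal. Typical dmAdda abundance is uncertain, so look for an excess in the 135.1 result at each sampling point.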